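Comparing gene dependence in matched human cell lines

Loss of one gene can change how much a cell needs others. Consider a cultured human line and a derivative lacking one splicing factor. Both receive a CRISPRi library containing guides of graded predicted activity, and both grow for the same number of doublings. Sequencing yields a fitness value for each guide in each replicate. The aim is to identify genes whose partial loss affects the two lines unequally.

Two comparisons are required. Fit fitness against activity, scaled from 0 to 1, leaving the intercept free because the weakest guides may still repress. Subtract the parental curve from the derivative's curve, and record both the mean difference, or area score, and the difference at zero activity.

Area alone can miss a strong dependency that grows stronger, since all but the weakest guides cause maximal depletion in both lines. The difference at zero captures that remaining separation. Test both scores for every gene, correct across all tests, and report every gene significant by either.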